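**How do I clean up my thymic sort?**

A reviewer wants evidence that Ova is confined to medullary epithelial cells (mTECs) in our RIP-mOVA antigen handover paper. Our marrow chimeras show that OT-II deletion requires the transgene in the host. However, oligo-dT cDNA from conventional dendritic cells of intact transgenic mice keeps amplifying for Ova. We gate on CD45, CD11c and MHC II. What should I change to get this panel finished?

**Accepted answer:** The usual first move is to double-sort and add DNase, but expect the signal to survive. RIP-mOVA reads positive in multiple antigen-presenting subsets, unlike RIP-OVAhi, where the same promoter gives signal only in mature mTECs. Your chimeras identify what tolerance requires and cannot tell you where RNA occurs.

One plausible source is polyadenylated antisense RNA, which oligo-dT copies and PCR cannot distinguish from message.

Run all your subsets with nontransgenic controls, calculating 2^(−ΔΔCt) against mature mTECs for Ova and Epcam. If Ova greatly exceeds Epcam, carryover is unlikely.

Then comes the important part. Make separate cDNAs using your reverse primer for sense RNA (S) and your forward primer for antisense (A). Include an enzyme-containing, primer-free reaction, and move to tagged primers if it amplifies substantially. Report background-corrected S and S/(S+A) from standard curves. This assay needs local validation, so back it with in situ detection of sense Ova alongside cell markers.

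Your dendritic cells might really express Ova. Handover holds only if they lack sense transcript and still stimulate OT-II without added peptide.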